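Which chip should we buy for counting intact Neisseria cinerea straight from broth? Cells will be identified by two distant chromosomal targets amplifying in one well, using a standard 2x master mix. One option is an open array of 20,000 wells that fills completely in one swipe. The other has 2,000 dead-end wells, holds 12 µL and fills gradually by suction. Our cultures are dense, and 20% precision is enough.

Most people would worry that 2,000 wells are too few, but counting 250 cells gives a sampling error near 6%, comfortably within your needs.

Consider instead what a one-pass device forces on you: sample and reagents must be combined beforehand. If those reagents open the particles, the contents are shared out among wells, and no analysis can reliably reassemble them.

Gonococci lyse in PCR mix. I don't know that N. cinerea does, but it is a close enough relative to suspect. If it does lyse, you could expect low cell counts and exaggerated free DNA, and swiping sooner would only cut the exposure short.

I'd buy the suction chip, after confirming that a second addition doesn't displace the first. It lets you trap the cells before the mix can lyse them. Draw in about 250 colony-forming units in 2.5 µL of PCR-compatible medium, then 8 µL of mix containing 5 µL of your 2x stock, and finally oil. To learn whether your species needs this order, compare it with a premixed load and with plates.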